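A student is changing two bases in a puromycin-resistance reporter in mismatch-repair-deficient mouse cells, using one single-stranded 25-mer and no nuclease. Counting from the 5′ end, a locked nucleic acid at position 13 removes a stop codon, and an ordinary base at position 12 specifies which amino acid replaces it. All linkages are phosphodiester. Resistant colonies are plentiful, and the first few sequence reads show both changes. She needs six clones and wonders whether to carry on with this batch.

**1. When does an oligo like this tend to deliver only one of its changes?**

It happens when the second change lies well out in an arm. The first six to eight nucleotides at the 5′ end are apparently removed by an endonuclease after annealing, so a change at position 5 is usually lost. Such a change calls for three phosphorothioate linkages immediately on its 3′ side.

**2. Does that apply to her design?**

No. Her changes are at positions 12 and 13, side by side in the centre and well clear of the trimmed region. The stretch that delivers the selected base should nearly always include its neighbour. Her first reads are what one would expect, and she has no reason to order a protected backbone.

**3. What should she do next?**

She should carry on with this batch. She can pick about ten resistant colonies, sequence across the target, and expand six that have both substitutions and no other changes. The rest serve as spares. Those reads will also confirm how often the two changes travel together at her locus.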